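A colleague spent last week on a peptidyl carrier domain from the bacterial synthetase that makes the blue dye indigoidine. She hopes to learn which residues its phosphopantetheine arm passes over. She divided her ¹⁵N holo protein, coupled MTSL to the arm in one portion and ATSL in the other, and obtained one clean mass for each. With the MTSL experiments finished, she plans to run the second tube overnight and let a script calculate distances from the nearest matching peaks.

She should make her reference by reducing the MTSL portion with five equivalents of ascorbic acid for two hours at 25 °C. She can rerecord once the pH is checked and the returning signals have plateaued.

Clean masses say nothing about conformation. Even ATSL's small chemical difference can pin a flexible arm in two slowly interconverting states, turning the most useful peaks into pairs. Her script would then pick up about half the reference intensity and overestimate distances. This is not established for her domain, so she should compare either reference with holo and reject it if peaks are doubled.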